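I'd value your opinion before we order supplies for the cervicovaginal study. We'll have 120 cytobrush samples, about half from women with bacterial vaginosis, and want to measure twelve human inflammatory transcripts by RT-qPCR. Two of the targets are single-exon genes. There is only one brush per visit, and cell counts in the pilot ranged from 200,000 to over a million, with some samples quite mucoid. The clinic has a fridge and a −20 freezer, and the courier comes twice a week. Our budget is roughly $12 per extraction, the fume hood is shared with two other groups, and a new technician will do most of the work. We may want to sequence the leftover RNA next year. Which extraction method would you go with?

I'd use a silica column kit with proteinase K and on-column DNase, such as Zymo's Quick-RNA Miniprep Plus. It should fit your budget, needs no hood and is forgiving for a new technician.

- Collect each brush straight into 1 mL of DNA/RNA Shield, swirl well and keep it at −20 until the courier comes. Store at −80 in the lab.
- Vortex, remove the brush and extract half, keeping the rest as insurance. Digest with proteinase K as directed and spin out debris, diluting mucoid samples with more Shield to prevent clogging.
- Always include the DNase step, since your single-exon assays will amplify human DNA. Run no-RT controls for both on every sample, and use TURBO DNA-free if the gap is under about seven cycles.
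- Elute in 50 µL and freeze a sequencing aliquot immediately.

RNeasy Mini with DNase is a good alternative if your price allows. I'd reserve TRIzol for the backup halves of samples that clog.

Try six spare samples first, including mucoid and BV ones, with a no-RT 16S PCR, since bacteria that survive lysis may carry DNA past the DNase. If much remains, avoid repeated digestion, which damages RNA. Try RNeasy Plus, vortexing for 5 minutes in its lysis buffer with mixed 0.5 and 1.0 mm ceramic beads before the gDNA eliminator. This sputum method needs validating on brushes.

Mix both groups in every batch. Normalise to two or three validated human reference genes, because bacterial RNA inflates total yield. For sequencing, check DV200 and expect to need a library method that tolerates degraded RNA.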